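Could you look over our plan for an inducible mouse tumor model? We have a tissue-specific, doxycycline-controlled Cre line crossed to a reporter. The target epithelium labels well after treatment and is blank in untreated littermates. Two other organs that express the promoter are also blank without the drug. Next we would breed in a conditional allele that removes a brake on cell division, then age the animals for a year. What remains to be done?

Reporter images like yours arise when Cre removes a stop cassette, permanently marking a cell and its descendants. Cre transgenes can also fire where the promoter would never predict, so your blank sections clear only the organs you cut.

Pax8rtTA;TetOCre illustrates the risk. Its oviduct looks tightly controlled, yet thymic epithelium recombines without doxycycline. With the RB family disabled, the resulting overgrowth can be fatal.

Extend your list to known leak sites and every organ where your mutation could cause disease, including the thymus for RB pathway alleles. Collect these from about six treated and six never-treated mice of matching age, and judge each organ separately. In thymic sections, use keratin or EpCAM staining to calculate the labeled share of epithelial cells, because thymocytes dilute the signal.

If an unintended site is labeled, run a small cohort of the actual tumor genotype with and without drug. Compare health, organ weight and histology against Cre-negative littermates through your endpoint. Harmful leak calls for earlier endpoints, another driver or grafts of cells recombined in culture.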